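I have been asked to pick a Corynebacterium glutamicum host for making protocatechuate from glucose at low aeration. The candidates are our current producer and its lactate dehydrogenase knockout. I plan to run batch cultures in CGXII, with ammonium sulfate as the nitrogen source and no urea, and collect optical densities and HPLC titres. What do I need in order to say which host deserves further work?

Growth alone won't tell me. In oxygen-limited 3-amino-4-hydroxybenzoate production, Δldh grows poorly without urea yet outproduces its parent, and urea improves its growth for unknown reasons. That evidence covers one strain, so I must check it for protocatechuate. I'll grow both hosts with and without urea, in replicate at matched aeration, agitation and volume, measuring biomass and titre. If urea helps growth without costing titre, both get it in fed-batch. If not, a slow grower with good titre still stays. I'll choose on fed-batch titre and yield in one shared medium.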